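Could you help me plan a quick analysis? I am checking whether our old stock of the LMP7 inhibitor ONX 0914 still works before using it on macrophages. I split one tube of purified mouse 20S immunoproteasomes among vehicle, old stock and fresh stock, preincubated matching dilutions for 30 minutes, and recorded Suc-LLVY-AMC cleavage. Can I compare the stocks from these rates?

Yes, use the rates directly. Subtract the substrate-only slope, divide by the similarly corrected vehicle slope, and compare the two dose-response curves.

Cleavage becomes unreliable when used to infer that cells have lost PA28 or LMP7, since activity can persist without PA28 and cells can assemble cores with β5 instead. Your wells share one purified enzyme preparation, so no replacement can occur and composition blots are unnecessary. Activity results vary between laboratories, so confirm that your traces are linear and that the fresh stock inhibits clearly.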